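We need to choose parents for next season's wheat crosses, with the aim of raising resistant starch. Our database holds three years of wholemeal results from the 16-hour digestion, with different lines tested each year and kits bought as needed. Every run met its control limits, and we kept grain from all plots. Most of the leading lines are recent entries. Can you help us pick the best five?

Hold off selecting, because your leaders may simply share a pancreatic α-amylase lot. Lots can shift wholemeal readings twofold while leaving controls and purified starch virtually untouched. The shift depends on the flour, so subtracting a year effect cannot reliably remove it.

Mill retained grain uniformly, including the older candidates, and reassay at least three plots per line with one reserved lot, expressing results by dry weight. Put normal and high-amylose reference wholemeals in each run. Retest the contenders with a second lot, and cross those that perform well with both.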